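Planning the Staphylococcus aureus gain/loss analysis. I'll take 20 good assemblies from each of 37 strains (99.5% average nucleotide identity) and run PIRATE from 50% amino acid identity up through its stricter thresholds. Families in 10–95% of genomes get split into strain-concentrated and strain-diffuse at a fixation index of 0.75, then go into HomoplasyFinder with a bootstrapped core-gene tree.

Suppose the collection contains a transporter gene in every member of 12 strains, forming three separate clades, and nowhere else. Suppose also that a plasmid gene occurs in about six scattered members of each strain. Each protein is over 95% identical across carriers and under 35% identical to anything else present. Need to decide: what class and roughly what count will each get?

I have 740 genomes, so the transporter occurs in 240, or 32%, and the plasmid gene in about 222, or 30%. Both comfortably pass the filter.

Could the 50% threshold merge either with something else? Their nearest outsiders are below 35% identity, while carriers exceed 95%, so each should form one clean family. Any allele splitting at the strictest thresholds leaves family-level presence intact.

The transporter has no within-strain variation, giving a fixation index of one. The plasmid gene has about the same frequency everywhere, giving approximately zero.

I do wonder about saturation, because HomoplasyFinder counts the minimum changes on the tree. Three separate clades need about three. Scattered carriers need nearly one each, except that with 30% prevalence some will be neighbours by chance and share a change. Uncertain branching within strains will shift that count modestly, but cannot bring it anywhere near three.

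I expect the transporter to be strain-concentrated with about three changes, a consistency index near 0.33. The plasmid gene will be strain-diffuse with roughly 170–200 changes, at most about 222, and a consistency index near 0.005. Both counts are minimum gains plus losses, so true plasmid turnover could be higher.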